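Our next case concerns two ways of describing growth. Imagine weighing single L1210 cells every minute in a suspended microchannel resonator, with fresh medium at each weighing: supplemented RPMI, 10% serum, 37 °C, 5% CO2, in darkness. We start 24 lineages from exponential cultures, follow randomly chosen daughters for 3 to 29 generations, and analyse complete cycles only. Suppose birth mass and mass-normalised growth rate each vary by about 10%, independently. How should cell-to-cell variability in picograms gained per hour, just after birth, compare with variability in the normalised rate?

We should find that picograms gained per hour vary by about 14%, roughly 1.4 times the 10% variability of the normalised rate. Absolute growth rate is mass multiplied by normalised rate, and for independent factors with modest spreads, the squared coefficients of variation approximately add. We therefore get √(0.10² + 0.10²) ≈ 0.14.

We might wonder whether days of isolation and repeated passage through the channel contribute some of this variability. Fresh medium and steady culture conditions give little reason to expect progressive decline, and we calculate both rates from the same weighings of the same cells. Any device effect on growth is thus already included in the 10% and enters both measures. To upset the comparison, it would have to correlate birth mass with normalised rate, and here those are independent.

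Absolute growth is the more variable measure because a larger newborn adds more mass per hour even at the same rate per picogram. When we divide by mass, we remove that contribution, about half of the relative variance.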